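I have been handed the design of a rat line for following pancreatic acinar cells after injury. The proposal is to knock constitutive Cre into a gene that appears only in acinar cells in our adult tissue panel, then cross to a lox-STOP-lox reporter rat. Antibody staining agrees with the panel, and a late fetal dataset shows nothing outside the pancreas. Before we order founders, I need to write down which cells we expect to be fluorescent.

All my evidence starts too late. Recombination is inherited at every division, so I need to know whether any ancestor of an adult cell expressed this gene. In mice, Tnfrsf17 (BCMA) is specific to antibody-secreting cells in adults, even by direct reporter, yet it is briefly transcribed in 4- to 8-cell embryos and its constitutive Cre labels the entire body. The same logic applies to a rat.

I will look up our gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. I must keep the stages separate, because pooling could bury a short peak. Where rat data are missing, mouse data are only a hint.

If I find early transcripts, I will plan for mosaic or widespread labeling and propose adult-induced CreERT2 with uninduced controls. Transcripts are a warning rather than proof, since no threshold for recombination is established.

Either way, I will compare blood, kidney and pancreas from the first reporter litter with those of Cre-negative littermates before we expand. Broad labeling only in carriers would suggest embryonic activity.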